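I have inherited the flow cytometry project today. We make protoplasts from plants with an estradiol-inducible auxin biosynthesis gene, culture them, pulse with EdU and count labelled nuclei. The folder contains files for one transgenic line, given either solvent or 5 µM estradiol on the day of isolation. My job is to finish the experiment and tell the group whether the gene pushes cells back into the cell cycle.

A quick ratio from these files could label a helpful gene as useless or inhibitory. The solvent sample may already express enough through XVE leakage to stimulate cycling, while full induction overshoots. Relative to wild type, that ratio is the induced effect divided by the leak effect, and I cannot separate the two yet.

So I need wild-type protoplasts above all, prepared in parallel at the same density. Both genotypes will get no treatment, solvent, and 0.1, 1 and 5 µM estradiol, with DMSO at 0.1% in every treated well. I will find when divisions start and dose either at plating or shortly before then, because day zero may be too early. The EdU pulse, harvest day and gates stay fixed.

With three separate isolations as blocks, I will contrast the genotypes' labelled fractions within each treatment, zero included, and apply Holm's correction. An interaction test alone would miss an advantage shared across doses.

I also want RT-qPCR and an independent line before blaming leakage. If uninduced cells match wild type in both transcript and labelling, the solvent comparison stands.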